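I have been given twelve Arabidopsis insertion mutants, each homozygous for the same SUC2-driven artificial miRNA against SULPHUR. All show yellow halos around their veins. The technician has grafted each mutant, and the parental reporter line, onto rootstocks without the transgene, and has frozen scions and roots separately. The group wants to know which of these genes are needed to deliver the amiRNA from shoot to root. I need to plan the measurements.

Does this reporter test the route we care about? SUC2 misleads when halos are read as a measure of local spread. The RNA enters sieve elements mostly through primary plasmodesmata and unloads in young leaves, so halos can survive a defect in secondary plasmodesmata. For that question I would express the amiRNA from the epidermal ATML1 promoter and look for partial regreening with epidermal silencing intact.

Here, though, the question is delivery from shoot to root. Phloem transport is the very thing being measured, so SUC2 is appropriate and I will use the grafts as they are.

I will quantify the amiRNA in each scion and rootstock, normalise consistently, and compare each mutant's rootstock/scion ratio with the parent's across replicate grafts. A lower ratio suggests impaired transport. Less amiRNA in both parts with an unchanged ratio points towards production or stability, so I will calculate the ratio before dropping any weakly expressing line. My conclusions will concern long-distance delivery. The extractions can start tomorrow.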